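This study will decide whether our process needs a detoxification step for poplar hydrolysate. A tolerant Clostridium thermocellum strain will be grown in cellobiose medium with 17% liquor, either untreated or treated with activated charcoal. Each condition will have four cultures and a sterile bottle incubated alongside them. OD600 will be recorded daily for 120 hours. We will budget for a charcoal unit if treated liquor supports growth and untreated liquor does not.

A quick comparison against the sterile bottles could recommend equipment that we do not need. Tolerant C. thermocellum, like the wild type, can remove enough color from poplar hydrolysate to read below an incubated blank. Modest growth in untreated liquor could thus look flat. Charcoal also removes color, so the untreated condition has more absorbance to lose, and the two conditions cannot be assumed to share one bias.

**The primary outcome will use each culture's own background.** We will sample immediately after inoculation and at every daily reading. Each mixed sample will be read against water and centrifuged, and its clear supernatant will be read without delay at matching dilution and path length. Cell OD will equal the first reading minus the second. Growth will mean an increase from time zero greater than replicate noise.

**Controls will test other explanations.** Hydrolysate-free cultures will verify the inoculum. Sterile bottles will undergo both readings to detect precipitates, and their absorbance against water will set the upper limit on hidden signal. The gap between sterile and culture supernatants will estimate the actual bias.

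**Negative calls will require a second measure.** We will assay washed-pellet protein in all flat or borderline cultures. We will also assay several growing cultures to validate the subtraction, since the evidence for fading is only qualitative and the correction is untested in our liquor. Sugar consumption and product formation will be supporting evidence, expressed as changes from time zero to allow for the sugars and acetate already present.

**The decision will follow the corrected results.** We will budget for charcoal if treated cultures grow while untreated cultures gain neither cell OD nor protein. If untreated cultures grow, that criterion is not met. Cultures with only flat, uncorrected readings will be recorded as unresolved and repeated. Any absence of growth will apply to 120 hours only, as lags of about 200 hours are possible.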